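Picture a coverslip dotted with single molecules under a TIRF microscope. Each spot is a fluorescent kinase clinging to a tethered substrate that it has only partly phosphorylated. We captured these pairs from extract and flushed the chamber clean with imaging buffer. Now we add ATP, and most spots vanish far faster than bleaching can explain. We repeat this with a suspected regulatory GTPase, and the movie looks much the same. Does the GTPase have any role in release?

You cannot tell yet, because of that flush. Each phosphate transfer leaves ADP in the kinase, and the next ATP must wait until it goes. A regulator may work by shortening that wait. But while you were rinsing and focusing, ADP could drift away, so you may have done the regulator's job yourself.

Prepare two sets of chambers in buffer containing 10 mM MgCl₂, and preload one set with 10 µM ADP. For how long? Increase the time until ATP-only release stops declining. Then introduce buffer, 100 µM ATP, active GTPase, or both. Keep ADP in every solution entering the loaded chambers, because each exchange is another wash. The nucleotides compete, so titrate their ratio and then fix it.

Count surviving spots over time and correct for bleaching. You are looking for spots that now withstand ATP alone but vanish when the GTPase joins it.

This reasoning rests on bead assays of one complex, so confirm the mechanism by measuring ADP departure itself. If preloading makes no difference, consider missing partners or membranes.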